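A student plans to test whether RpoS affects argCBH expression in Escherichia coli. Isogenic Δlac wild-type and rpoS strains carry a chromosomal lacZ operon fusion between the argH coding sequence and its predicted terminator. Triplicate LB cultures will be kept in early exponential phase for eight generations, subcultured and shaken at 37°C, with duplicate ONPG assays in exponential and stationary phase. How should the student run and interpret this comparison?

My first question is whether lacZ will follow the native operon. It sits after argH but before the terminator, so it shares the chromosomal promoter and upstream transcript while leaving the arginine genes intact. The insertion could alter messenger stability, but to mislead it would have to do so differently in the rpoS strain, and I see no particular reason for that.

I also wonder about β-galactosidase persisting from the overnight culture. Eight generations dilute it about 256-fold, which should leave little even after strong stationary-phase induction. Arginine in LB will keep expression low through ArgR, but that only calls for longer ONPG incubations and a fusion-free blank.

I would run it as planned, sampling both strains at matched low density, around OD600 0.2 to 0.3, and at matched times after growth stops. I would calculate Miller units within the linear range, average the duplicates, and compare stationary-to-exponential induction across the three cultures. A wild-type rise that is reduced in the mutant indicates RpoS-dependent expression, although the effect could be indirect. Equal rises indicate RpoS-independent induction, and similar flat values indicate no detectable RpoS effect in LB.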